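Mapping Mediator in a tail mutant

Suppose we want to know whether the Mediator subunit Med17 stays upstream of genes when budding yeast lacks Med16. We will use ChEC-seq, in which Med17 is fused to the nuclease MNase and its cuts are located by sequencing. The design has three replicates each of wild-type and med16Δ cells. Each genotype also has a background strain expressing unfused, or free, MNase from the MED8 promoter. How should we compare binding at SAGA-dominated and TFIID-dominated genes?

Begin with the background strains. In budding yeast, deleting Med16 raises the signal of free MNase expressed from the MED8 promoter. Dividing each fusion by its matched control therefore understates mutant binding to whatever extent the fusion does not share that rise.

Scale every library to counts per million, and compare free MNase between genotypes in the upstream windows you intend to score. Genome-wide totals cannot reveal a shift, because scaling makes them equal. Also compare Med17-MNase levels by western blot, since this deletion changes the abundance of some fusions.

If the control differs by more than its replicates do, calculate fusion/control together with a second measure, taken within each library:

1. Average the scaled replicates that agree.
2. For each gene, sum the signal in the 500 bp upstream of the transcription start site (U) and the 500 bp centered on the transcription end site (T).
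3. Calculate log2(U/T) for the fusion and, separately, for free MNase.
4. Compare genotypes in each predefined gene class with a Wilcoxon rank-sum test.

Gene ends serve as accessible background, so the factor must avoid them and the mutation must not selectively alter their accessibility. Rely on U/T only when it is low and similar in both controls and clearly higher for the wild-type fusion. Try a minimum count if sparse gene ends destabilize replicates, and try omitting end windows that overlap a neighbor's bound upstream region.

This measure separates retained from reduced Mediator subunits across gene sets, although it is not known to outperform division or to be reliable for single genes. Inspect the tracks too, because it can miss losses visible there.

The checks decide what you report. With a stable control and stable fusion levels, keep fusion/control. If only the control shifts, report changes supported by both ratios, and use chromatin immunoprecipitation where they conflict or U/T is unsuitable. If Med17-MNase abundance changes, try rapid Med16 depletion, confirming that the fusion and control then hold steady.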